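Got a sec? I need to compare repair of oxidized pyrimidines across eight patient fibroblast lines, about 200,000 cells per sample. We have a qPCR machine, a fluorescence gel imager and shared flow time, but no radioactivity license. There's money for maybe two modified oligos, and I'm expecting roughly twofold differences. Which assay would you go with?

I'd use a fluorescent oligo incision assay on whole cell extracts, read on your gel imager. It suits that cell number and can resolve twofold differences. Buy one roughly 30-mer with a central thymine glycol and a 5' dye your imager reads, plus an ordinary complement with A opposite the lesion. That mainly reports NTH1. Spend the second modified oligo on 5-hydroxyuracil opposite G for broader coverage, once the first works.

1. Harvest all lines at similar passage and confluence. Lyse each pellet in about 20 µL of buffer with mild detergent, 200 mM KCl and protease inhibitors, then clear, measure protein and freeze aliquots. Expect a few tens of micrograms.

2. Anneal the labeled strand with a 1.5-fold excess of complement.

3. Start with 10 nM duplex and 1 to 5 µg extract in 20 µL at 37°C, in HEPES pH 7.5 with about 75 mM final KCl, 1 mM DTT and 5 mM EDTA. The EDTA suppresses nucleases while the glycosylases keep working.

4. Pilot protein amounts and times from 10 to 60 minutes on a control line. Stay below about 30% cleavage, because saturation would hide your difference.

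5. Stop with NaOH to 0.1 M and heat briefly to cleave remaining abasic sites, then add formamide and run a 20% urea gel. Thymine glycol is somewhat alkali sensitive, so subtract an identically treated no-extract control, and use formamide alone if background is high. Avoid loading dyes that fluoresce in your channel.

6. Calculate product over total lane signal, per microgram per minute. Use three independent cultures per line, with a common reference extract and an Endonuclease III positive control on every gel.

Include two or three healthy donor lines if you can, since normal variation may approach your effect size. This measures the first steps of repair. If you suspect a downstream defect, a lesion reporter read by flow is better, but it takes more construction and primary fibroblasts transfect poorly.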